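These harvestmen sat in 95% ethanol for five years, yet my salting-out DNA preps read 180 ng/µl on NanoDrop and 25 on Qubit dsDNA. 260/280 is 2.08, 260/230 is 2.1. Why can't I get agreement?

The gap is most likely RNA. NanoDrop counts all nucleic acid, while the Qubit assay is selective for double-stranded DNA. Your 260/280 of 2.08 fits RNA (pure DNA is near 1.8), and the 260/230 argues against much salt or organic carryover. RNA can survive for years in 95% ethanol, probably because dehydration slows its breakdown. Salting out recovers it too, and even fragments absorb strongly. Work from the 25 ng/µl.

To confirm it and clean up the preps:

- Treat an aliquot with DNase-free RNase A at about 100 µg/ml for 30 minutes at 37 °C.
- Clean it with 1.8× beads or reprecipitate, then measure again. Without cleanup, digested RNA still absorbs and the NanoDrop reading won't fall.
- Run treated and untreated aliquots on a 1% gel. A low smear or bands that disappear with RNase were RNA.

If the smear survives, the next suspect is badly degraded or single-stranded DNA, which Qubit underreads. In that case, use a library kit made for degraded DNA or extract a better-preserved specimen. If you instead see a bright, high band despite a low Qubit reading, check the assay with fresh standards and a known DNA.

For PCR, these preps are probably fine as they are, and 25 ng/µl is enough for most short-read libraries. In future extractions, add RNase after lysis and before the salt step, which saves the extra cleanup.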